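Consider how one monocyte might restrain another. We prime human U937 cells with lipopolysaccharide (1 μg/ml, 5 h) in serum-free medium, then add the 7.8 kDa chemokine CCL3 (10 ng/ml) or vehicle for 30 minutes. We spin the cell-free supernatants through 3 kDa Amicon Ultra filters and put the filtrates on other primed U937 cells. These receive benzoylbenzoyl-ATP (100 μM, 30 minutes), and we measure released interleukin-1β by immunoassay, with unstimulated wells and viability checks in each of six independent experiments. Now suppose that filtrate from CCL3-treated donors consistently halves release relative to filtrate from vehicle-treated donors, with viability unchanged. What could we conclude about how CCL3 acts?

The interpretation depends on what crosses the membrane, and the first candidate is CCL3 itself. At 10 ng/ml it is about 1.3 nM. A cutoff is not absolute, but a folded 7.8 kDa protein is about 2.6 times the nominal limit and should be largely retained, with adsorption in serum-free medium removing more. A rough passage of 1 to 5% would leave 0.1 to 0.5 ng/ml, or about 13 to 65 pM. Chemokine receptors generally respond at a few hundred picomolar to several nanomolar, so consistently halving release would require unusually sensitive cells or substantial leakage. Direct carryover is possible, but is the less likely explanation.

Other passengers are matched between the groups. Both filtrates contain any membrane preservative and come from equally primed cultures, while donor interleukin-1β, at 17 kDa or more, is retained. Thirty minutes of CCL3 exposure is also too brief to create a meaningful difference in nutrient depletion.

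The timing is adequate for a secreted mediator. Thirty minutes allows little new protein production, but lipid mediators and stored small molecules can be released within seconds to minutes. As a rough illustration, a million cells per millilitre releasing one attomole each would give 1 nM, so no extraordinary output is required. An extremely labile mediator would be lost during the spin, but that would hide an effect and could not create one.

The result would therefore support the conclusion that CCL3 makes primed U937 cells release one or more transferable, fairly stable small factors, nominally below about 3 kDa, that inhibit benzoylbenzoyl-ATP-induced interleukin-1β release. It would not identify the factor or show that this route accounts for all of CCL3's action. A simple confirmation is to add CCL3 to vehicle-conditioned supernatant after removing the cells and then filter it, which should yield an inactive filtrate.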